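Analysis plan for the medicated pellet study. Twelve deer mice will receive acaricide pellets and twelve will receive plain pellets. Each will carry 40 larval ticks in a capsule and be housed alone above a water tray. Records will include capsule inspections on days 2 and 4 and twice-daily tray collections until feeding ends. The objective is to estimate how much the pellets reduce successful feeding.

Larvae that finish feeding drop into the tray, often without ever being seen attached. Dead larvae stay in place, and newly visible ones mask departures. Subtracting capsule counts therefore tends to overstate efficacy and will not be used.

The primary estimate will be 100 × (C − T) / C, where C and T are mean replete larvae recovered per control and treated mouse. We will repeat it with molted nymphs after about eight weeks. Each mouse is one replicate and will be reported individually, since one poorly dosed animal can yield every survivor.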